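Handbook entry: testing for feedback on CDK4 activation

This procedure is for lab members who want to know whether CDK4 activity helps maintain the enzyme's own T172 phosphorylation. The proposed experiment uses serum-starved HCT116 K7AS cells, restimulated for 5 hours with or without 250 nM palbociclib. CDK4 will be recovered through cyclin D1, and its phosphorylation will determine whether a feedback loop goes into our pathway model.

1. Establish inhibition first by blotting lysate for pRb phospho-T826, since feedback cannot be tested with an ineffective dose. Only casual observation supports a fall at 250 nM, so check that serum raises the band and drug lowers it.

2. Immunoprecipitate p21 as well as cyclin D1 from each lysate. Palbociclib lowers T172 phosphorylation and kinase activity in the p21 pool while both persist in the cyclin D1 pool. Cyclin D1 alone would therefore invite a premature verdict of no feedback.

3. Measure both properties in each pool and record them separately. Quantify your replicates, because this difference, although reproducible, has been judged only by eye on blots.

4. Include 20 µM roscovitine throughout stimulation. Loss of T172 phosphorylation from cyclin-bound CDK4 shows that the assay can register a decrease.

5. Decide in order. If phospho-pRb stays high, adjust dose or timing before modeling anything. If it falls and p21-bound CDK4 loses phosphorylation, hold the dose and retain feedback on that pool as a working hypothesis, even when the cyclin D1 signal persists.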